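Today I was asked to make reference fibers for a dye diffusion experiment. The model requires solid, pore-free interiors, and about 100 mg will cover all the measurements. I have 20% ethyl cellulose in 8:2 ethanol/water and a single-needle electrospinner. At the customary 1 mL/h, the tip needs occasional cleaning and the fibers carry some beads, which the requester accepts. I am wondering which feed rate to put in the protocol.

Staying slow would be a mistake if I wanted bulk porous material, since this solution can pass through an unstable range and spin steadily at 100–150 mL/h. But my fibers must be solid, and fast feeding creates pores. I will keep 1 mL/h, which should supply enough in under an hour of spinning. I will work in the hood, clear the tip with the voltage off and discharged, and vacuum-dry the mat. Then I will cut a sample frozen in liquid nitrogen and confirm solid cross sections by electron microscopy.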